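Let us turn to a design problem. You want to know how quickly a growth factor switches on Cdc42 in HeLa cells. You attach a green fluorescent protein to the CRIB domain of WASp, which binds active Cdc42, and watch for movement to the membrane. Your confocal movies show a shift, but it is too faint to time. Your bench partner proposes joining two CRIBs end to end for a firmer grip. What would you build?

Think about the first frame of that new movie. With two WASp CRIBs joined directly, you should expect a glowing cell edge before you add anything. The extra avidity has spoiled your baseline, and you cannot assume that edge means active Cdc42. Would a weak promoter help? The rim appears even then. Perhaps doubling strengthens weak phosphoinositide binding, although that is untested, and the observation itself is qualitative and limited to one construct.

So arrange the domains differently. Put the fluorescent protein between them, or attach one CRIB to dimericTomato and let the tag do the pairing. Either partly prevents the rim. A single domain loses about 15% of its cytosolic signal on direct Cdc42 activation, the sandwich about 20%, and the dimer about 30%.

Check all three yourself at low expression. Compare resting cells with free fluorescent protein and reject strong rims. Recruit the ITSN1 catalytic region to the membrane with rapamycin, image for five minutes, subtract background, and calculate cytosolic depletion as 100 × (1 − after/before). Verify that the membrane gains signal relative to the cytosol, and then try your growth factor.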